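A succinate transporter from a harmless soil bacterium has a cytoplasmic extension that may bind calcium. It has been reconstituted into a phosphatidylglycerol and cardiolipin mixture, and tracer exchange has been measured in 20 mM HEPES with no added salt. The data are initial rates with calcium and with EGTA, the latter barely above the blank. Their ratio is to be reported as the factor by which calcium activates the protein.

That ratio could credit the protein with a membrane effect. Write uptake as v = N × k × f, for N transporters, turnover k and functional vesicle fraction f. At equal N, the ratio is (k_Ca/k_EGTA) × (f_Ca/f_EGTA). Removing the lipids' divalent counter-ions can apparently drive f_EGTA towards zero, inflating the ratio even with k unchanged. To cancel f, reconstitute with magnesium and keep 1.5 mM free in both conditions. Cancellation is an assumption, so test a construct lacking the extension. Its ratio should be one; if it matches the wild type's, the extension explains nothing.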